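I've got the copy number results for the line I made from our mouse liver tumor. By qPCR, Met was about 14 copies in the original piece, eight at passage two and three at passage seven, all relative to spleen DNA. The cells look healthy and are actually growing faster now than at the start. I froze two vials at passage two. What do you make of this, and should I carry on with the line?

Your line is most likely losing its Met amplification because cells with fewer copies grow faster in your medium. If you need a Met-driven model, go back to passage two.

Check whether your medium contains Met's ligand, HGF. Amplified cells can still need it, and serum, EGF and insulin may not replace what the stroma supplied. This varies between lines, so test it in yours.

The copies may be on extrachromosomal DNA, which segregates unevenly and is quickly lost when it offers no advantage. Alternatively, an unamplified tumor clone or fibroblasts may be taking over. Met FISH on early and current cells is the best way to separate loss from a mixed population, with metaphase spreads showing whether the copies lie outside the chromosomes. Morphology, keratin staining and any tumor-specific allele will help identify stroma.

Thaw one vial directly into your usual medium with and without 250 ng/mL HGF, which you can titrate down later. Refreeze several vials at the first split, and leave the other original untouched. Remove fibroblasts by differential trypsinization. Try low serum and spheroids alongside, and pick clones, which may hold steady if the amplification is chromosomal. Check copy number every passage or two, and keep the condition that preserves it.

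If it still falls, work within the first few passages, or expand early cells or remaining viable tumor in mice, where the amplification is more likely to persist.

Freeze some passage seven cells too. If they prove to be tumor cells, they could make a useful low-copy comparison for phospho-Met and inhibitor response. Measure both with and without HGF, since cells that barely grow can look insensitive.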